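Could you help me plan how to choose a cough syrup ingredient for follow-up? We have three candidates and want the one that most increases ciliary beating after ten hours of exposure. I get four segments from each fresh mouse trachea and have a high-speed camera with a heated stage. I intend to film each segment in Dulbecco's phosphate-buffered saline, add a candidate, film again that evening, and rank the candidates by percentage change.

Change the bath and the comparison before you rank anything. Cilia slow over hours in Dulbecco's saline, so a useful ingredient could look inactive. Use 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter from dissection onward, at 37.5 °C without CO₂. This supports beating for twelve hours with no calcium, magnesium or buffer added.

In this solution, however, untreated cilia speed up by about a third, so your morning-to-evening calculation could make an inert ingredient look excellent. Give each mouse's fourth segment vehicle only. At ten hours, calculate each effect as 100 × (treated frequency / vehicle frequency − 1), then average across mice and rank those values.

Before choosing a winner, confirm that it preserves the number of beating cells and moves 1 µm beads, since a few fast cells may transport nothing.

The recipe has little validation beyond frequency. Try it for the full ten hours next to L-15 with 10% fetal bovine serum, checking viability and pH. Add a buffer if your candidates shift pH, and calcium if their action depends on it outside the cell.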